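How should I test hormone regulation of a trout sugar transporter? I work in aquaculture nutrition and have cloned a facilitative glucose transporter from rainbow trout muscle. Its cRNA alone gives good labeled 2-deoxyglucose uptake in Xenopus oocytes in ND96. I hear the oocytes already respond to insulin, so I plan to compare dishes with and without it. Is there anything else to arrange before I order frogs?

Yes, make a second buffer with no potassium. The receptor you are borrowing belongs to the frog cell, whatever species supplied the transporter, and responses through it can be severalfold without K⁺ yet undetectable in ordinary ND96.

Leave out the 2 mM KCl and raise NaCl to 98 mM. Keep ND96 for expression, then wash into the new buffer and stay in it through insulin exposure and tracer uptake. Try half an hour with 50 nM to 1 μM insulin, followed by an hour of uptake, shortened if accumulation is not linear. Do the same in ND96, with no-insulin and water-injected dishes for both.

After background subtraction, give the absolute gain as well as the fold change. Basal transport can itself shift without K⁺, which makes ratios alone deceptive, especially if you later compare paralogs.

The support for this comes largely from urate uptake, so your protein may behave differently. Check phospho-Akt to tell failed signaling from an unresponsive transporter, and do not treat the effect size as a prediction for living fish.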